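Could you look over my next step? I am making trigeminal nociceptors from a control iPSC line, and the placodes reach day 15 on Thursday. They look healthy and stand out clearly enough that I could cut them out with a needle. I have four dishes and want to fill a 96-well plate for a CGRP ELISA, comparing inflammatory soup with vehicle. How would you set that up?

Skip the needle. Excised placodes stop making CGRP, probably because they need a signal from their flat neighbors.

On Thursday, take everything in the dishes to single cells with Accutase. Plate on Matrigel at 200,000 cells/cm², counting all cell types, in maturation medium with 2 µM forskolin. That works out to 64,000 cells per 0.32 cm² well. Avoid sorting or antimitotics, and assay from day 55 with forskolin matched across conditions.

The method is lightly tested and the 96-well figure is extrapolated, so pilot nearby densities for overgrowth and evoked release.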